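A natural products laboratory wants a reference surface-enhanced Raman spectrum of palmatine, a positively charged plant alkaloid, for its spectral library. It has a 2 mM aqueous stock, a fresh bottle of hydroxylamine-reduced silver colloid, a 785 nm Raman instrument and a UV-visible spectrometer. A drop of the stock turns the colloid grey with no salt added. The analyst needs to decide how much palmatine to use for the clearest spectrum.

Most of the signal comes from molecules in gaps between clustered particles. Intensity therefore depends on both the adsorbed molecules and the clusters available. Without salt, the cation makes those clusters, so changing its concentration changes the substrate.

Too little probably leaves the negative particles repelling each other, while an excess may reverse their charge and restabilise them. That mechanism is unconfirmed, but it implies a peak in between. The related alkaloid berberine gives nothing on this colloid at 0.1 µM, a sharp maximum near 1 µM and several times less at 10-100 µM.

Monolayer arithmetic cannot locate the peak, because uncertainty in particle number spreads its answer across the whole useful range. Greying cannot either, because overdosed mixtures also aggregate.

Palmatine's optimum may differ, so find it directly:

1. Prepare 0.1, 1, 10 and 100 µM final concentrations in separate portions of colloid.
2. At equal times after mixing, integrate one resolved Raman band.
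3. Record extinction spectra, looking for the strongest aggregate band near 700 nm.
4. Refine around the best concentration and record the reference there.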